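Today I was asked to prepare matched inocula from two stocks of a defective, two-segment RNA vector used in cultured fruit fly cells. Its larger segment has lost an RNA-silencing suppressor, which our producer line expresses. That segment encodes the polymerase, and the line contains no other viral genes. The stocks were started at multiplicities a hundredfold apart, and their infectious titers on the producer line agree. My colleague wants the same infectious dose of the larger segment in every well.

These titers arise from particles starting infections that spread in the producer cells, so I need to ask what spreading requires. If the cells replaced everything the larger segment provides, particles without it could multiply from a dilute inoculum and pad the count. But the polymerase still comes only from that segment. Every infectious unit I count must have delivered it, however the stock was started. I will use the titers as usual, averaging the replicates and dividing the requested dose by each stock's titer to get the volume per well.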